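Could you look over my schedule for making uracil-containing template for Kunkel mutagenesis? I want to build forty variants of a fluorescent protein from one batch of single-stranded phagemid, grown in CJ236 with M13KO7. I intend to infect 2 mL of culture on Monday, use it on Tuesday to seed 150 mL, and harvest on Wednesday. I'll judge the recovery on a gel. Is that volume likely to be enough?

The band on your gel will come from particles secreted by infected cells, and a turbid flask does not guarantee many particles. In DH12S with this helper, diluting and regrowing an infected culture can eliminate detectable ssDNA, even with extra phage. Infecting at OD600 0.05–0.1 also gives several-fold less than infecting near 0.6. CJ236 could share these weaknesses, although findings vary among laboratories, so test Tuesday's transfer before relying on it.

Infect paired 20 mL cultures at OD600 0.1 and at 0.6, using three phage per cell. Dilute a portion of each dense culture two hours later, and another the next day to match your schedule. Give each your normal selection and a night's growth. Precipitate particles from matching supernatant volumes, treat with proteinase K, and compare them on a gel.

Keep your schedule if it yields as well as the rest. If dense infection without dilution comes out ahead, grow all 150 mL to 0.6, add about 2.3 × 10¹¹ plaque-forming units, and harvest that same flask the next morning.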